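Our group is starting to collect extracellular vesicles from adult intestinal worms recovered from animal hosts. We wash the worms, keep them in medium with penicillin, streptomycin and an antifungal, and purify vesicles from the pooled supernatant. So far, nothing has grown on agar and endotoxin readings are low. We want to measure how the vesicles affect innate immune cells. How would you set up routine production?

A vesicle preparation from gut worms can contain mycoplasma even when plates and endotoxin readings look fine. These bacteria lack both a cell wall and lipopolysaccharide, often tolerate streptomycin and seldom grow on routine agar. They can cross 0.22 µm filters, co-purify with vesicles and activate TLR2, so control them during culture.

1. Prepare 0.9% saline with ciprofloxacin (10 µg/mL), penicillin (200 U/mL), streptomycin (200 µg/mL) and amphotericin B (1.25 µg/mL). Wash at 37 °C for 15 minutes four times, then for an hour three times, always in fresh solution.
2. Halve those concentrations in serum-free RPMI and replace it daily, stopping before motility declines. Keep ciprofloxacin in throughout, and do not assume gentamicin can substitute.
3. Screen every day's supernatant with a mycoplasma PCR or luminescence kit as well as agar. Pool only what passes both.
4. Use PCR on saved medium from earlier runs, whose status is currently unknown.

The recipe rests on limited experience with Ascaris suum. Before adopting it, compare contamination, motility and vesicle activity in your species with and without ciprofloxacin.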